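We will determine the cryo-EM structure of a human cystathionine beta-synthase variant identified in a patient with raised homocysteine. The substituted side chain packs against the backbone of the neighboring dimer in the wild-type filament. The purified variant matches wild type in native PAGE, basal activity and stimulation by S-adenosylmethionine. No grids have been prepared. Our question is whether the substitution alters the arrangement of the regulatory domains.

Primary analysis. Because the residue supports a contact between dimers, the free dimer will be our first target. The normal assays do not justify filament tracing: dimers are active and respond to activator, and oligomer bands do not demonstrate filaments after vitrification. We will blob-pick at dimer dimensions, extract in boxes 1.5–2 times the longest axis, and pick tetramers with a larger blob. No helical symmetry will be imposed.

Supporting measurement. Both proteins will be melted side by side, with ΔTm defined as variant minus wild type. A negative value will strengthen the expectation of dimers without proving it, since domain destabilization has the same effect.

Decision rule. Tracing will be added only if raw micrographs or reference-free classes contain filaments. Their absence will be attributed to the variant only if wild type forms them in the same buffer at the same concentration. Activator-bound samples will receive their own solubility check and screen.

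Limits. The basis for expecting dimers is preliminary. Mass photometry will help assess association in solution, and we will draw no conclusions about assembly in cells.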